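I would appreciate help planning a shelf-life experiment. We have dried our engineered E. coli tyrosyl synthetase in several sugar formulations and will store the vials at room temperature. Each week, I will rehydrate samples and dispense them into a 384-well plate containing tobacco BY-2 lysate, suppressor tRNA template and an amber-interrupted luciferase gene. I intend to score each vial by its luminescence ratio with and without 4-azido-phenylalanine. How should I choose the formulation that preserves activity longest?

Score each vial against matched wells that contain the azide and the same sugars but no synthetase. BY-2 lysate can produce full-length reporter from this analogue and suppressor tRNA unaided, apparently using its own charging enzymes. Your proposed ratio could therefore stay high long after the stored enzyme had died.

1. Dry purified enzyme. Carrying over lysate that is still making synthetase can cut output to a few percent of the reference, probably through competition for expression machinery.

2. On every plate, replicate five conditions for each formulation: complete, no synthetase, no analogue, no template, and luciferase without the amber codon. Begin with 5 mM azide, 25–75 nM PCR-generated tRNA template and 1–5 µM enzyme.

3. Subtract the no-template luminescence throughout. Call the complete signal C, the synthetase-free signal H and the uninterrupted luciferase signal R. Record C/R for overall suppression and H/R for the lysate's own suppression. Plot (C − H)/R against storage time. This is added yield, and because both routes draw on the same tRNA and ribosomes, it cannot be read as a catalytic rate or your enzyme's share of the product.

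4. Before starting the time course, titrate fresh enzyme down to zero. A flat response may mean inactive enzyme or a host signal that hides it. If C and H both lie near R, reduce the azide or tRNA template and titrate again. Choose a dose at which light still responds to enzyme, and count a stored vial as active only while C reproducibly exceeds H.

5. Retest the best formulations with another accepted substrate, such as O-propargyl-tyrosine, again omitting enzyme and analogue separately.

6. Check the product by click labeling or mass spectrometry. These establish what went in, but cannot tell you which enzyme loaded it.

Host charging is an inference from sparse fluorescence data, so measure H afresh for every lysate lot, tRNA and analogue.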